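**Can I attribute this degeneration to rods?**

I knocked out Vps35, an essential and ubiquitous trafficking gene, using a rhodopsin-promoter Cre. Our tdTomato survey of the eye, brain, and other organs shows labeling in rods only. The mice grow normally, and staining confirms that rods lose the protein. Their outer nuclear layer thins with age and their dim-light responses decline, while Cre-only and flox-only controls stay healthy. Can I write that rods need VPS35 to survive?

Yes, your controls and staining support that statement.

The time to hesitate over a housekeeping gene is when Cre also removes it from other tissues that depend on it. In retinal work, this comes up when people want deletion before outer segments form and choose the 12-kb promoter Crx-Cre. That transgene is also active in the pigment epithelium and some brain regions, and the resulting animals can have whorled retinas and systemic disease that overstate the gene's role in photoreceptors. The 219-kb BAC-Crx-Cre is the appropriate choice for that experiment.

You used a rhodopsin driver, and your reporter shows that recombination is confined to rods. The pigment epithelium and brain therefore keep their VPS35, and rebuilding the colony with another driver would solve no problem that you have. Your Cre-only animals also address toxicity from the recombinase itself.

Go ahead with the usual analysis. Plot nuclear layer thickness and dim-light response amplitude against age, treat each mouse as one replicate, and include the reporter images when you describe the requirement for rod survival.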